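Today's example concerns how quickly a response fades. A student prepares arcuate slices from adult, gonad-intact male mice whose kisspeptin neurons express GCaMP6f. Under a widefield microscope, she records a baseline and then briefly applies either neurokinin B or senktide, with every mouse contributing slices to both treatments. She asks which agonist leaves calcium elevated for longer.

Choose one illumination level that keeps the strongest response on scale, and use it for both agonists. You would need to reconsider if one group had been gonadectomized, since that can brighten these neurons severalfold at rest and push stimulated cells into saturation. But look at her animals. They are all intact, and the same mice supply both treatments, so that cause is absent. She can keep exposure and gain fixed, divide each fluorescence change by its resting value, and compare the time to half recovery within mice, just as usual.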